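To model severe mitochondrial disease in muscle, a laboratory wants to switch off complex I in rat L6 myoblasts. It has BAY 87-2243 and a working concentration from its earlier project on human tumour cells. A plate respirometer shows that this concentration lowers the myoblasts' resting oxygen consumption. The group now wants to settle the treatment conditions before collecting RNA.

Begin with what produces the signal. Measured oxygen consumption is roughly B + min(D, fC), where B is nonmitochondrial background, D is demand, C is respiratory capacity, and f is the fraction of capacity the drug leaves.

The value of f depends on dose relative to the sensitivity of these particular cells. For this compound, sensitivity can differ by tens of times between models, so a human dose does not fix f in rat cells. A mouse dose would not fix it either.

Resting respiration also depends on D, so it cannot isolate f. Adding oligomycin and then separately titrated FCCP lifts the demand limit, giving B + fC. Rotenone with antimycin A then gives B. Since f is one in vehicle wells, it follows that:

f = (treated FCCP rate − treated B) / (vehicle FCCP rate − vehicle B).

Titrate from nanomolar levels into the tens of micromolar, solubility permitting, and adopt the first concentration at which f approaches zero.

Finally, a drug acting only on complex I should do nothing to cells that lack it. Before collecting RNA, confirm that this concentration leaves 72-hour growth of L6 complex I knockouts unchanged in medium containing pyruvate and uridine.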